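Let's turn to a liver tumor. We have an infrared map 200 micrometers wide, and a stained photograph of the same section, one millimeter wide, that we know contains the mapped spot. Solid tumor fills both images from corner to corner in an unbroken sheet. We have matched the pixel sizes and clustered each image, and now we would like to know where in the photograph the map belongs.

You may remember that mutual information can be lured toward windows mixing glass and tissue, because it accepts tissue on glass as agreement. On a whole slide, we would penalize that pairing. But what fills these images? Both are entirely tumor, so no placement can pair tissue with background, and the penalty would be zero everywhere. Go ahead with ordinary mutual information. Slide the map across the photograph, compute the score from the joint label frequencies, and take the maximum. Then overlay the images and check that the internal structures agree.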